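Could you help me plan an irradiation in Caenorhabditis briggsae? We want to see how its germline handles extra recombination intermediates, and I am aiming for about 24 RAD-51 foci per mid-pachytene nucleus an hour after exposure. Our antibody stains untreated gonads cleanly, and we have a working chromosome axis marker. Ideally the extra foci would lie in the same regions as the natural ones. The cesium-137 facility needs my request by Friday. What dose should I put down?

Most people would divide 24 by the standard yield of 2 to 2.3 breaks per nucleus per Gy and request about 11 Gy. In C. elegans, that would give only about half your target. Wild-type mid-pachytene nuclei gain roughly 0.7 foci per Gy at one hour, a third of the predicted increase, reaching about 12 at 10 Gy and 25 at 30 Gy.

Even for that species, laboratories have mixed results, so use these figures only to design your own C. briggsae calibration.

1. Estimate the dose in Gy as (target foci − 5) / 0.7. Your target gives about 27 Gy. The line is not dependable far outside 10 to 30 Gy.

2. Request 0, 10, 20, 30 and 45 Gy. The top dose gives you room if your species responds more weakly.

3. Irradiate young adults and fix them one hour later. The C. elegans timing is 22 to 24 hours after L4, so check that this gives you the equivalent stage.

4. Score at least six gonads per dose across two biological replicates. Keep to mid-pachytene, since premeiotic and late pachytene nuclei are likely to show fewer foci. Leave out intensely stained apoptotic nuclei near the transition to late pachytene.

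5. Count in deconvolved three-dimensional stacks taken at 0.2 micrometer steps. For merged tracks, divide their length by the mean diameter of one focus.

6. Trace the axes, split each into thirds, and compare positions with your untreated animals. In C. elegans, the outer thirds normally hold about 80% of foci, against 67% for an even spread. That bias survives 30 Gy but is essentially gone by 60 Gy.

7. Interpolate the dose for 24 foci from your counts, then verify it on a fresh batch.

Counts far below the predicted break number do not by themselves mean your staining failed. Fewer breaks may form, or some may be repaired quickly or without RAD-51, so describe your measurements as foci.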